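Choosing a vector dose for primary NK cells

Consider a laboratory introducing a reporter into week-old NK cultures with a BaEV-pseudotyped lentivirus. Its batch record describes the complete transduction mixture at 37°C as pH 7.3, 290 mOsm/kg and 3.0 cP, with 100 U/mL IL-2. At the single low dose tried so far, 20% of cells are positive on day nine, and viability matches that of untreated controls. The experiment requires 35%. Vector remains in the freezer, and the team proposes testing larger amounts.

The telling entry in the record is the viscosity of 3.0 centipoise (cP), measured on the complete mixture at culture temperature. Ordinary medium is near 0.8 cP, and in such medium BaEV transduction of NK cells can be improved severalfold by adding methylcellulose. The benefit peaks around 3 cP, however, and this mixture is already there. Further thickening would be expected to gain nothing and could reduce transduction. The proposed dose series is therefore appropriate.

First, prepare cells from about three donors, expanded for the same period as before. Donors differ in how readily they are transduced, so each should be tested at every dose.

Second, plate 100,000 cells per well in a final volume of 200 µL. Set up replicate wells with no vector, the original dose, and two, four and eight times that dose. A wide range is needed because the positive fraction usually rises less than proportionally.

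Third, keep the composition of the mixture constant. Balance the different vector volumes with vector diluent, and make up the wells so that they all match the existing batch record. Dose is then the only variable.

Fourth, incubate for 24 hours, wash with warm medium and return the cells to their normal culture conditions.

Fifth, analyse the cultures about nine days after transduction. Earlier measurements can include reporter protein delivered by the particles without stable gene transfer. Set gates on the untreated wells, and record viability, percentage positive and the absolute number of living positive cells.

Finally, select the lowest dose that clears 35% in every donor without reducing cell yield, and verify that those cells still kill a standard target. Multiply this dose by the planned number of wells to find the vector requirement. If the curve flattens below the goal, examine receptor expression and vector quality before committing more stock.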